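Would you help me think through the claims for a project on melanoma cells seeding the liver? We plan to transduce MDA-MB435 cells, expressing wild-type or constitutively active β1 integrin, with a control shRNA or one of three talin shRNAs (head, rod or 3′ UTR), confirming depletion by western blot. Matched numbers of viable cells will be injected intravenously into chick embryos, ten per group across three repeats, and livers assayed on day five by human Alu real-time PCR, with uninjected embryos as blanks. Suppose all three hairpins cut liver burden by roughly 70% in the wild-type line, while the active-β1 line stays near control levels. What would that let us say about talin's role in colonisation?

I start with what the pattern excludes. Three hairpins against different parts of the transcript are very unlikely to share an off-target effect. General sickness from talin loss is also a poor explanation, because the active-β1 cells tolerate the same knockdown and still populate the liver. That comparison needs similar depletion in both lines, which the planned westerns will show, with each line judged against its own control shRNA.

I next ask whether talin loss could reduce the amount of β1, so that missing receptor masquerades as inactive receptor. Talin can influence integrin trafficking, so the idea is reasonable. To explain a 70% fall in burden, though, surface β1 would probably have to drop substantially, and do so in the wild-type line while sparing the mutant. Surface delivery depends mainly on pairing with α subunits, and talin depletion typically lowers activation while leaving surface levels broadly intact. I think this alternative is unlikely. Flow cytometry for total β1 alongside an activation-sensitive antibody such as 9EG7 would document the distinction easily.

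I also wonder whether active β1 could saturate the assay and conceal a continuing need for talin. That would require a substantial excess of seeding capacity, and burden near ordinary control levels gives no hint of it. Residual talin or talin-2 may still provide cytoskeletal linkage, however, so the rescue would not make talin wholly dispensable.

I would claim that talin is needed for efficient liver colonisation by these cells in the chick embryo, and that constitutively active β1 largely bypasses that need, supporting inside-out β1 activation as talin's main limiting contribution. Day-five Alu signal combines arrest, extravasation, survival and early growth, so it does not identify which step is affected, and intravenous injection leaves escape from a primary tumour untested. Within that scope, the conclusion is well supported.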